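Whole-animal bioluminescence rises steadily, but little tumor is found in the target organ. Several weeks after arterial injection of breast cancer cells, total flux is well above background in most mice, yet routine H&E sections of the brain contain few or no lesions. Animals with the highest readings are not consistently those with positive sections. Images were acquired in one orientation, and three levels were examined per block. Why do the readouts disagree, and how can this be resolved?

Most of the light probably comes from outside the brain. Arterial injection also seeds the skull, jaw, spine, limbs and adrenals, so whole-body flux tracks brain burden poorly. Three levels can also easily miss small, scattered lesions.

Reanalyze existing images with separate head and body regions, and acquire dorsal and ventral views in future. The quickest decisive test is to give 150 mg/kg luciferin intraperitoneally, euthanize about ten minutes later, and immediately image the brain, skull and other organs separately.

If the brain glows, section throughout at 100 to 200 micrometer intervals and stain for human cytokeratin, which also works on your remaining blocks. If both tests are negative, switch to a brain-seeking derivative or intracarotid injection.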